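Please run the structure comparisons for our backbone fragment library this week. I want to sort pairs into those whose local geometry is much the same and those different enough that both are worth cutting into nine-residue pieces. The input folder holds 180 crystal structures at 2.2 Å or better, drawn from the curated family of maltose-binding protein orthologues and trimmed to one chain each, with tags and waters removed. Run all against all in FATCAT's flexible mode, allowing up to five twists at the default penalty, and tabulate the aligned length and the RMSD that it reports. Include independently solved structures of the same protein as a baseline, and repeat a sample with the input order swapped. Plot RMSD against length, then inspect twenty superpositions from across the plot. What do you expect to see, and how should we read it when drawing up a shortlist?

I expect most of the 16,110 pairs to align over much of their roughly 370 residues. Repeat structures of one protein should mostly fall below 1 Å, with more distant orthologues spreading towards perhaps 2 or 3 Å and shorter alignments, though those ranges are estimates.

Maltose-binding protein closes around its ligand, and FATCAT's twists will absorb much of that motion, so open and closed forms may look nearly identical. That would mislead me if I were classifying whole conformations. For nine-residue pieces it is what I want, because swinging a domain leaves almost every fragment unchanged, apart from a few at the hinge. Could five twists also conceal real local differences? They allow at most six rigid blocks, typically far longer than a fragment, so widespread differences should survive. Conversely, a small hinge movement may not earn a twist and could inflate the RMSD, but the same-protein baseline should expose that.

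The aligner can also lower RMSD by leaving divergent loops out, and those may be the most useful pieces. Plotting against aligned length covers this, while the twenty superpositions should show whether short alignments tend to reflect different loops or simply unmodelled residues. A single altered turn can still disappear into a whole-chain average, which seems tolerable when the question is whether two structures are much the same. Coordinate error should be small at this resolution, and the swapped runs will reveal any dependence on input order.

I'll run it as specified. Pairs with nearly complete alignments and RMSDs within the same-protein range will count as largely redundant, needing one representative. Pairs clearly above that range, or with appreciably shorter alignments than their modelled chains allow, will go on the shortlist for cutting both.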